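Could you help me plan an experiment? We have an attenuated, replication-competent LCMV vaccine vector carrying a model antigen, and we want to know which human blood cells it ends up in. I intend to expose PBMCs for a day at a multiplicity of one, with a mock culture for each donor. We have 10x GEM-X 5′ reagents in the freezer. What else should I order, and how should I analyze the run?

You need no custom primers. Although LCMV RNAs lack poly(A) tails, the kit's unmodified oligo-dT primer captures them readily. Follow the standard protocol and aim for at least 30,000 reads per cell.

The essential change is to the reference. Add the vector's NP, GP, L, Z and antigen coding sequences as annotated genes, then align every sample. For each donor and cell type, divide cells with any vector count by total cells. Expect roughly a third of monocytes to be positive, very few lymphocytes, and no mock cells.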